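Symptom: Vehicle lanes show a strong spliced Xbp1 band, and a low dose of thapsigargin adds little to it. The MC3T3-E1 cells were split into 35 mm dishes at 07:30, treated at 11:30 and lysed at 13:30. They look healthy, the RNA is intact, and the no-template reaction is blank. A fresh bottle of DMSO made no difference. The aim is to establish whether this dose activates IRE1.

Likely cause: The cells were lysed six hours after plating. In this line, replating activates IRE1 even in healthy cultures, with splicing highest at about that time and back to its resting level by 24 hours. The raised control probably compresses the drug response, and subtracting it is unreliable if splicing is nearing saturation.

Remedy: Split the cells the previous day and allow at least 24 hours before adding drug. Allow for about one doubling per day so that they remain subconfluent. Match the dish type and plating time across conditions, harvest together, and run 2 mM DTT for six hours as a positive control. Report S/(S + U), where S and U are the spliced and unspliced band intensities, for vehicle and drug alike.

Check: Vehicle lanes should now resemble a subconfluent dish untouched for about 48 hours. If they are higher, extend the recovery.

What will not fix it: EDTA-only detachment leaves the response intact, since it tracks spreading. Plastic without tissue culture treatment removes only about half of it.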